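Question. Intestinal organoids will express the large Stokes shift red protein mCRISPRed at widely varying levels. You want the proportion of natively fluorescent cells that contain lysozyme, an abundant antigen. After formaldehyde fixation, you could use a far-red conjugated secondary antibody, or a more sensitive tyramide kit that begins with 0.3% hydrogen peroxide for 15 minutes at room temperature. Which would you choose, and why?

Model answer. One option improves the detection of one label by exposing a second label to an additional reactive chemical. If that weakens the second label, objects near the detection threshold disappear while bright ones remain. The image can look convincing even though the population being sampled has changed.

Here the kit benefits lysozyme, which hardly needs amplification, while its peroxidase block threatens the reporter that defines the population. Weak expressers would drop out. If expression differs with cell type, the proportion would be wrong, and would be too high if lysozyme-positive cells are the brighter ones.

The conjugated secondary is the better choice. Even 0.3% peroxide can completely quench LSSmScarlet proteins in 15 minutes, and the more tolerant mCRISPRed can lose about half its signal. The exact loss in fixed organoids is unknown, so the block should be treated as incompatible unless a pilot shows otherwise. Omit it, starting with PBS washes and an hour in 5% normal serum with 0.3% Triton X-100 before the antibodies. Image the same organoids before and after staining at identical settings, alongside buffer-only ones, and confirm that both background-subtracted intensity and the number of dim cells are preserved.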